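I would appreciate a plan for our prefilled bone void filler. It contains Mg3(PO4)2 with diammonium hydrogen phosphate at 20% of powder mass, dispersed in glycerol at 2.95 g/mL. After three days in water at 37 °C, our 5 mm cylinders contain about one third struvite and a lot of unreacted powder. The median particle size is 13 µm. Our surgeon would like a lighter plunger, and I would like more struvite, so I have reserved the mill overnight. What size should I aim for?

Leave most of it at 13 µm. Grinding everything to a few micrometres is unlikely to improve conversion and could leave hardly any struvite. Fines apparently impede incoming water, even in cylinders that small, favouring dittmarite, which needs one crystal water instead of six. Injection could also become harder.

1. Use your booking to wet-mill a small portion in ethanol to 3–4 µm, then dry it.
2. Substitute it for a quarter of the Mg3(PO4)2, changing nothing else. Improved packing may cut the force by half or more, though you will give up some struvite.
3. Measure plateau force in the surgeon's syringe against your current paste, and keep the smallest acceptable addition.
4. Run Rietveld analysis at three and seven days, dividing each weight fraction by its molar mass. With P as the summed moles of struvite, dittmarite and newberyite, and R as residual powder, conversion is P/(P + 3R).
5. Repeat the force and phase checks over two to three months of dry storage.

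Few formulations have been examined, so verify this in triplicate. Bear in mind that more struvite has no proven biological advantage.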